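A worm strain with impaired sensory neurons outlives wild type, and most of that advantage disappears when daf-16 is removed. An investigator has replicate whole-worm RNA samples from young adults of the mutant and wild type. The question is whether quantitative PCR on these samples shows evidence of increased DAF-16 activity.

Each PCR cycle ideally doubles the product, so log2 fold change equals −ΔΔCt after normalization to reference genes and wild type. DAF-16 can make this value positive for induced targets and negative for repressed ones.

If both classes always moved together, sod-3 and mtl-1 would suffice. In young adult daf-10 mutants, however, those reporters stay flat while several repressed targets fall. Measuring only induction misses the response, and pooling the classes dilutes it.

It follows that two averages are needed, each from at least three biological replicates. One covers induced genes, and the other covers repressed genes such as dod-24, dod-17 and C32H11.4. A consistently negative second average is compatible with activation by itself.

DAF-12 and bacteria also influence these genes, but discarding them would discard the signal. Instead, hold food constant and repeat the comparison in daf-16 null and daf-12 null backgrounds. DAF-16 dependence requires a smaller effect without daf-16 and a significant two-way ANOVA interaction on ΔCt.

The pattern rests mainly on one allele, so revalidate it for each mutant.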